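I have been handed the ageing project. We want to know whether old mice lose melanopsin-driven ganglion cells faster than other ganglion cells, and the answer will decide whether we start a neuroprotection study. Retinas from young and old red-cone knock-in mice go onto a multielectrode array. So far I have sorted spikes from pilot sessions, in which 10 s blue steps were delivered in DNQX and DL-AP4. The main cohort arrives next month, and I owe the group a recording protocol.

What would the pilot protocol count? Only cells whose melanopsin current triggers spikes unaided, probably mostly M1. Weaker currents probably just modulate synaptically driven firing, so I could miss about two thirds of putative intrinsically photosensitive cells (ipRGCs). A cell that merely weakened with age could look lost.

I need a second classifier, run before any drugs.

1. I will design melanopsin-high and melanopsin-low spectra matched for both cone opsins. Even the low one must transiently saturate rods.
2. After 90 minutes of dark adaptation, I will interleave ten 10 s steps of each, separated by 80 s of darkness.
3. A unit passes if the high spectrum gives more firing in the last 5 s or the 10 s after offset (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s. Widespread onset differences would send me back to check matching and brightness.
4. Next I will add 80 µM DNQX and 130 µM DL-AP4, and confirm that responses to 500 ms flashes vanish.
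5. I will give ten 10 s steps of 460 nm light, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Sliding a 10 s window from onset until 15 s after offset, I will test peak firing against the preceding 10 s (p < 0.0025).
6. Passing either test makes a unit a putative ipRGC.

That last rule matters most. The tests find almost separate populations, probably because bright steps leave M1 cells firing persistently or in depolarization block. Demanding agreement would discard nearly everything.

Results elsewhere are mixed, so I must check this on our rig with melanopsin knockouts. Roughly a third of positives could be false, which may call for tighter thresholds. I will then compare ages on the combined fraction of light-responsive units, remembering that spectral positives are not proven intrinsically photosensitive and that M5 cells may escape altogether.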